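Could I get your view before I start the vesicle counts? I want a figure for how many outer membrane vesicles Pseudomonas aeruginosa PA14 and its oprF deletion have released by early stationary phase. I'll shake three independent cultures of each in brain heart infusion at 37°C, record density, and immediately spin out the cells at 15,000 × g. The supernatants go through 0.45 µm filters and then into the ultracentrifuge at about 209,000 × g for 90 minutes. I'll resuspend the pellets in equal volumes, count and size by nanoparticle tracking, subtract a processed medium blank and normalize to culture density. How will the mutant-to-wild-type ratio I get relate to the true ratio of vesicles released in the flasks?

Losses shared by both strains cancel in a ratio, so the concern is anything that affects one selectively.

Lysis is one candidate, since OprF helps anchor the outer membrane. Roughly, a cell has enough outer membrane for a hundred 100 nm vesicles. At a few billion cells per millilitre, 1% lysis could yield at most a few billion such particles, against a plausible 10¹⁰ to 10¹¹ vesicles. Mimicking a severalfold increase would need substantial lysis with efficient fragmentation. OprF mutants are chiefly vulnerable at low osmolarity, whereas brain heart infusion is osmotically supportive. Prompt harvesting limits death, and cells tolerate 15,000 × g, so lysis is probably a minor contribution.

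Size selection is the other candidate. Typical 50 to 250 nm vesicles pass the filter and largely pellet in 90 minutes at this force. Tracking misses the smallest, but that distorts the ratio appreciably only if the strains' sizes differ markedly, which the size distributions should flag.

The measured ratio should therefore approximate the true ratio of accumulated vesicles per unit culture density, probably with the mutant higher, although both absolute counts will be underestimates. Samples should be diluted into the instrument's linear range and read with identical settings.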